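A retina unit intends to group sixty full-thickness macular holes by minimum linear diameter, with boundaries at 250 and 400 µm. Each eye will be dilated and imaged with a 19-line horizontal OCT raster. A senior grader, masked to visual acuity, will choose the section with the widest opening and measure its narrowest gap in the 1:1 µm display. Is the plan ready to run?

Notice that the grader chooses among sections that all run the same way. Parallel cuts through an oval can capture its full length only if it happens to lie along them. Otherwise even the best cut falls short, so the errors accumulate on one side.

Here the oval is the hole's waist, whose long axis lies away from horizontal about three times in four. Expect readings around 50 µm too low, and roughly one hole in five in the wrong group. Seniority cannot recover a section that was never acquired.

The acquisition should therefore change, because minimum linear diameter means the narrowest gap within the widest meridian. Take about 24 radial sections, centred by hand on the hole, while the other eye holds a fixation target. Reject decentred scans. Select the meridian in which the hole is widest, then measure its narrowest gap parallel to the pigment epithelium, avoiding any operculum. Assign the size group from this value, with no correction added.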